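A materials chemist would naturally assume that a sprinkling of dye merely reveals how two peptide building blocks mix in a fiber. Yet the apparent mixing can change when the two trade dyes, probably because each dye disturbs each block differently.

An electrophysiologist might likewise trust a small tag on a light-driven ion pump. Attached directly to the C terminus, however, it can abolish one pump's current in frog egg cells, although many related pumps tolerate a whole fluorescent protein there.

What a label does thus depends on the molecules around it, and standardising it doesn't standardise its effect.

**Exercise**

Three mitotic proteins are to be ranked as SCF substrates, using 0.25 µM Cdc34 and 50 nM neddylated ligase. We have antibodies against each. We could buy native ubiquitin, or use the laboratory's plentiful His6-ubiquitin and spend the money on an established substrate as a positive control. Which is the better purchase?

**Solution**

The second option fixes one label across different partners, like a fixed dye assignment. The control resembles a tolerant pump: its success vouches only for itself. His6-ubiquitin can sharply reduce modification of one substrate while leaving another untouched, so the best candidate could finish last. Neither the reason nor the frequency is known.

Buy native ubiquitin. Imaging fibers by fluorescence requires dyes, but our antibodies make a label unnecessary. Use 75 µM, sample from 0 to 90 minutes with several early points, and calculate conversion as 1 − U(t)/U(0), where U is the unsaturated, unmodified band. Rank by initial ligase-dependent rate.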